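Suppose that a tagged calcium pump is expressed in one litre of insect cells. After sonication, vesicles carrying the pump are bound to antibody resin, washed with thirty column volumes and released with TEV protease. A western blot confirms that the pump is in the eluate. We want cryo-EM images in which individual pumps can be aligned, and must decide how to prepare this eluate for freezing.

Each image projects the whole ice layer, so it sums pump, membrane and everything dissolved nearby. Leftover proteins and fragments therefore probably add noise even when individually invisible. Spin concentration leaves the ratio of retained contaminants to vesicles unchanged. Porous beads lower that ratio by delaying small species while excluding vesicles.

It follows that you should run the eluate over a size-exclusion column, such as Superose 6, then concentrate the void peak and freeze immediately. Contrast and distribution can improve greatly. Direct evidence is sparse, so compare with pre-column eluate at matched vesicle concentration and ice thickness.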